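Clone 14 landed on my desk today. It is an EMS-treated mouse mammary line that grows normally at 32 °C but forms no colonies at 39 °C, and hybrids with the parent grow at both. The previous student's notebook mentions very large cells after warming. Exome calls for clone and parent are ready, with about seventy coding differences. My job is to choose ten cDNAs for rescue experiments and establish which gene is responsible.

A quick shortlist of destabilizing missense changes in essential genes could omit the answer. It covers proteins that heat inactivates, but misses proteins that cells need only when hot. For that second class, discarding nulls removes the truncating alleles, and essentiality scores from 37 °C bury the missense ones. My plan has to cover both.

1. I will hold cells at each temperature for about a day, then stain DNA, tubulin and actin. Large cells could reflect several defects, and I need to know which stage fails.

2. I will retain homozygous or hemizygous variants that the parent lacks. Above all, nonsense, frameshift and canonical splice changes stay, wherever they fall in the gene, together with missense changes and in-frame indels.

3. I will rank genes by their connection to the failing stage, including neighboring processes, since one gene can produce different appearances. If the arrest is nondescript, annotation gets less weight.

4. I will draw from two groups: conserved missense changes in essential genes, and truncations or damaging missense changes regardless of essentiality. Good phenotype matches from both get the first places, and the groups share what remains of the ten.

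5. I will promote any gene also hit in an independent mutant. Having a paralog excludes nothing, since it may not substitute. Nor does normal abundance, localization or standard assay activity clear a missense allele.

6. I will require wild-type cDNA to restore growth and morphology where mutant cDNA cannot, and I will check for protein at 32 °C.

7. I will knock the gene out in the parent, recover clones at 32 °C, and compare them at 32, 37 and 39 °C. Heat sensitivity that re-expression reverses would show that the requirement itself depends on temperature.

Evidence for such nulls is narrow and does not establish their frequency, so the classical candidates keep their places.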